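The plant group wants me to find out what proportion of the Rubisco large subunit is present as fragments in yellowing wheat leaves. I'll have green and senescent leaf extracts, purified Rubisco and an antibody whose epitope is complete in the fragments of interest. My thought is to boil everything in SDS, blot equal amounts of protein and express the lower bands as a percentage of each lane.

That percentage could be too high or too low, and equal loading wouldn't save it. In purified junctophilin-2 digests, forms with the same epitope give very different signals, which might reflect unequal antibody binding. It's a long way from there to wheat extracts, so I should test my own antibody.

I'll partially digest the purified Rubisco, aiming for the fragments the group cares about, and identify the bands by mass spectrometry. Matching dilution series go to Coomassie and to the blot. Stain intensity over sequence mass gives me rough molar amounts, and from those I get fragment-to-intact ratios to set beside the blot's.

Agreement lets me use raw percentages for those forms. With a mismatch, I can try dividing each leaf band by its form's blot signal per relative mole, provided a second digest bears those factors out. A nearly invisible fragment calls for another antibody. I'll also spike digest into denatured leaf extract before describing any fragment as absent.

For any leaf fragment I can't reproduce and check, I'll report only how that band changes from green to senescent tissue.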